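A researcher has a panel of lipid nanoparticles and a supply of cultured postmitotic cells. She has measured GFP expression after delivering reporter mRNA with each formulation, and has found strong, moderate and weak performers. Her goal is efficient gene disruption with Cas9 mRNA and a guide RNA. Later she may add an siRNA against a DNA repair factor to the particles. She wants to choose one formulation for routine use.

Question 1. Most people would begin by keeping the strongest GFP performer. What is wrong with that?

Answer. It assumes that formulations keep their order when the payload changes. GFP expression takes one short RNA, while gene disruption takes a much longer RNA and a small guide acting in the same cell. This difference can outweigh a severalfold lead in brightness, so she could discard her best editor. Adjusting for saturation will not help, since a ceiling compresses differences without swapping their order. The evidence for reversals is slim, their cause is unsettled, and weak performers are not generally better. Her GFP screen serves to confirm delivery and warn of toxicity, leaving the editing order unknown.

Question 2. What should she do to reach a sound choice?

Answer. Above all, she should measure editing before eliminating the weak performers. She obtains small amounts of chemically varied candidates and fills each with equal masses of Cas9 mRNA and one chemically modified guide. She treats three or more wells with 125 ng total RNA per 20,000 cells in 100 µL, and another set with less, so that a ceiling cannot disguise differences. She sequences the target roughly two weeks later, because a reading after a few days may undercount indels. For each pair of candidates, she takes the ratio of mean indel fractions at the same dose and time, and weighs it against cell survival. She buys in quantity only after the result repeats with remade particles and independently prepared cells. A gap no larger than batch variation leaves toxicity and cost to decide.

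Question 3. Does her choice still stand once the siRNA is added?

Answer. She must test again, because the payload has changed once more. Two controls are needed at equal total RNA: particles with a nontargeting siRNA, and particles with only Cas9 mRNA and guide. Any siRNA displaces some editing cargo, so the repair-targeting version could outperform the first control and still edit less than the second.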